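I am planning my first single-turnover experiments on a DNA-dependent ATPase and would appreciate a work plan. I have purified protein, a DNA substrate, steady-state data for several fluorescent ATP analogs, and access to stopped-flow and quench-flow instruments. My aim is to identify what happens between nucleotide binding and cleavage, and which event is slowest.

Let the diphosphates decide which analog you use. It is tempting to go by signal strength or an ATP-like Km, but neither tells you whether the product stays bound. Escaping product loses its extra fluorescence. When cleavage and release quickly follow a conformational change, that loss coincides with the change and can reduce, abolish or invert its signal.

Start by obtaining every candidate in its diphosphate form. Record binding to enzyme-DNA at several concentrations and fit kobs = kon[diphosphate] + koff. Because the intercept is poorly defined, also measure koff by chasing with plain ADP. Divide koff by kon for Kd.

Next, estimate the share of product held as [E]/([E] + Kd), taking [E] in the observation cell. You want Kd far below [E]. A Kd equal to [E] loses half the product, whereas one tenfold lower loses under a tenth. A high off-rate is fine if rebinding compensates.

Select the candidate with the greatest retention, as long as the enzyme hydrolyzes it and binding outruns the subsequent step severalfold. Work at your highest feasible protein concentration, with DNA saturating and at least four to five enzymes per nucleotide. Then run the diphosphate under those same conditions. Matching endpoints are evidence for the same final complex.

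Now follow cleavage by quench-flow and phosphate release by biosensor. Even if both coincide with a slow fluorescence phase, you have not shown that chemistry is slowest, since an earlier bottleneck would impose its rate on all three.

Resolve the order with the ATPγS version of your analog, after showing that its hydrolysis is negligible over the recording. Continued presence of the phase supports a change preceding cleavage. Confirm that its rate saturates as enzyme increases and that a single-isomer preparation still shows it.

Report the rates as those of your analog. A phase seen with only one dye does not prove masking, because dyes can sense different events. If all products bind weakly, put release into your model and leave the unseen step open. Drop the retention requirement if you later study release itself.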